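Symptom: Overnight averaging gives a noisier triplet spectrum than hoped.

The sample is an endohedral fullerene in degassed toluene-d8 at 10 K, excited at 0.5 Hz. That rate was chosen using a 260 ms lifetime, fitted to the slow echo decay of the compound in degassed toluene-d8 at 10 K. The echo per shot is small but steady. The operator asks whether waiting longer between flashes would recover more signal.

The lifetime on file already comes from the deuterated glass in use. Extra waiting is warranted when a slow triplet's lifetime is borrowed from protonated solvent, because deuterating the surroundings alone can prolong it. No such transfer occurred here, so use 260 ms as it stands. With flashes 2 s apart, the surviving fraction is exp(−2/0.26), or about 0.05%, and a longer wait would recover essentially nothing. Keep within the usual limit for 1% survival, f ≤ 1/(4.6τ), here about 0.8 Hz. Check laser alignment and resonator tuning, then collect more shots.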